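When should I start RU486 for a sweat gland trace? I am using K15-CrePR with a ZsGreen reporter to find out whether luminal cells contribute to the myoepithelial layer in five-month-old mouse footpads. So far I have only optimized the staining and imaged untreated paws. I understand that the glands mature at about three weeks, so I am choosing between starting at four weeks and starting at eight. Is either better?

Both are later than you want. Dose from postnatal day 5 to day 9, and reach five months by lengthening the chase.

Waiting for maturity assumes that separate lineages use separate promoters. In mature coils, however, K15 is active in myoepithelial cells as well as luminal cells, whereas early induction appears to be luminal-selective. An adult pulse as short as two days catches myoepithelial cells, and waiting longer is unlikely to help. Because these cells cycle slowly and stay for months, they would look exactly like the contribution you are searching for.

Here is how to set it up.

1. Work out a suitable pup dose in a pilot, and give it once a day on days 5–9. Keep vehicle-treated litters in different cages.
2. Harvest some animals on day 22. Use K8 or K18 as the luminal stain and p63 or smooth muscle actin as the myoepithelial stain.
3. Count through confocal stacks and calculate, per animal, labeled myoepithelial cells ÷ all labeled coil cells. You want almost zero, together with much more luminal label than vehicle gives. Otherwise, test a smaller dose on those days or validate a different luminal driver.
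4. Harvest the induced siblings around day 150, with no top-up doses. Harvest equally old vehicle mice to measure spontaneous recombination in each layer.
5. Compare the two ages for coil, duct and epidermis individually. A luminal contribution becomes plausible only when myoepithelial labeling is too high to be explained by your starting contamination plus leak.

This has not worked uniformly across labs, and reporter sensitivity or dose may be part of the apparent age effect. Verify it by adding a small ZsGreen group induced at eight weeks, where you should see both layers marked. Also, do not assume these dates apply to another Cre line or tissue.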